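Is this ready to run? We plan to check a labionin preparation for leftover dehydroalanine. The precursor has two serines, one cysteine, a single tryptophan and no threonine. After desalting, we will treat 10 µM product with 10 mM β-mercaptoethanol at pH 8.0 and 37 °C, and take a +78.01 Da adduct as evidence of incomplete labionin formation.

Whenever a probe is used on a cyclized molecule, I ask whether the correct product could react too. A ring can activate a double bond left within it, probably by distorting it. Dhb directly after the central labionin residue can take up thiol this way and make good material look unfinished.

That requires a Dhb, however, and the synthetase makes Dhb from threonine, which your precursor lacks. Its two serines supply the only dehydro residues, and a complete labionin consumes both. An adduct therefore does point to remaining dehydroalanine. Run the test as written, and interpret the +78.01 Da peak as you intended.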